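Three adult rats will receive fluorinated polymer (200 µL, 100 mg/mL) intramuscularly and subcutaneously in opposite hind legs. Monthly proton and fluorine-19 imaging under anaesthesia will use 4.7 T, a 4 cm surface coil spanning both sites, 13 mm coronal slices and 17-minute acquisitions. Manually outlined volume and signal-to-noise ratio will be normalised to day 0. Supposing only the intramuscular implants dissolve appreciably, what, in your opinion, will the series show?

Fluorine-19 imaging detects the polymer directly, because soft tissue contains almost no mobile fluorine. The proton image supplies the anatomy, and the fluorine image shows each depot as a bright patch on a dark background. Outlined volume measures how far detectable polymer extends, while signal-to-noise ratio reflects how much lies within each voxel, provided its relaxation stays similar. With 13 mm slices, much or all of a 200 µL depot's thickness falls in one slice, so volume is a coarse measure and thinning will appear mainly as dimming.

The main thing to weigh is the surface coil, whose sensitivity falls with distance. The deeper intramuscular depot may look fainter from the outset, and repositioning will alter the signal from month to month. To imitate selective dissolution, however, placement would have to become progressively worse for the muscle site alone in all three rats. Normalising to day 0 removes the fixed depth difference, both sites share each session's overall coil performance, and adult rats change shape slowly. Positioning should therefore add scatter without reversing a substantial difference.

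I expect the series to show the two sites diverging. The intramuscular patches will dim and shrink, with normalised signal-to-noise ratio and volume both trending below their starting values. The subcutaneous patches will remain visible and broadly stable, allowing for some early change in shape as the injected liquid settles. The two intramuscular measures need not fall in step, since a depot can lose polymer before its outline contracts, and a faint remnant will drop below detection before it has entirely gone.

Plotted for each rat, these paired curves should show clearly that the polymer persists longer under the skin than in muscle, although three animals will give only a rough estimate of the dissolution rate.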